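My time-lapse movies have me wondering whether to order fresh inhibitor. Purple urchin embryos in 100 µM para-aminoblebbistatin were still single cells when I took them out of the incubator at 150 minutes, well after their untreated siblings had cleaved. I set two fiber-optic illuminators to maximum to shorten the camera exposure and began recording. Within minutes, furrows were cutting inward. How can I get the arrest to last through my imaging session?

Turn down the lamps before replacing anything. Despite its reputation for photostability, this drug can lose its hold after 5–7 minutes of intense white light, allowing even complete division without washout. Your movies probably show that recovery.

Keep the culture under foil. For each time point, photograph a fresh 200–300 µL sample quickly in dim brightfield, then discard it. To confirm the cause, illuminate one sample while another stays dark, keeping their temperatures matched because heating has not been ruled out. Furrowing in only the lit sample implicates your illumination.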